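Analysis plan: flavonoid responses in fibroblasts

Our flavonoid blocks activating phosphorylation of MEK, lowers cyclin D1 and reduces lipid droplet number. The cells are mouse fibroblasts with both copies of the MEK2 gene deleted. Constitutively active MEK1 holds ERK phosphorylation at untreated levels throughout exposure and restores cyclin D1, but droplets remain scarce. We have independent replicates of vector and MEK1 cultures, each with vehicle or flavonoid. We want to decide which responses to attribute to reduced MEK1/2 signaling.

We will interpret the rescue directly. An unrestored response can mislead when a treatment inhibits several related kinases and the construct replaces only one, because a relative that is still inhibited may control that response. Such cases require separate isoform knockdowns and a test of the shared upstream regulator. These fibroblasts lack MEK2, so restoring MEK1 restores the only member of the pair they have.

For each readout, we will fit a model containing treatment, construct and their interaction, with experiment as a blocking factor. The interaction estimates how much active MEK1 changes the flavonoid's effect. We will report its confidence interval, since an imprecise estimate cannot establish that rescue failed. ERK phosphorylation and cyclin D1 will serve as evidence that the construct worked.

If the intervals support cyclin D1 recovery and exclude meaningful droplet recovery, we will place cyclin D1 downstream of MEK1 and conclude that droplet loss most likely involves a separate pathway. That branch will be labeled as unidentified. No isoform knockdowns are needed.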